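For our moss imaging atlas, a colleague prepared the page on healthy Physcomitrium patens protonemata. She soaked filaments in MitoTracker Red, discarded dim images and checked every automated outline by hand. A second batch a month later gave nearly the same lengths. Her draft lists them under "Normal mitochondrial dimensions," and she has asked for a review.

Staining wild-type material and confirming that the numbers repeat is standard practice, but it cannot detect a distortion introduced by the stain. In Arabidopsis, this dye can make mitochondria seem bigger and longer than encoded markers show. Support for that is narrow, and moss may behave differently, so she should find out before setting a standard.

I recommend basing the page on undyed filaments carrying a stable matrix fluorescent protein, backed up by a marker targeted elsewhere in the organelle.

The same line lets her audit the soak. She should handle independent cultures identically, omitting only the dye from half, and compare the same cell type under equal illumination. After measuring the protein channel, she should average each group's culture medians and report 100 × (stained / mock − 1) with a confidence interval. A positive value suggests actual lengthening. Dye outlines extending beyond protein outlines suggest a labeling or optical artifact, although matching outlines could both belong to a lengthened organelle.

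Meanwhile, the heading should read "Dimensions after staining," with a warning about possible overestimation.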